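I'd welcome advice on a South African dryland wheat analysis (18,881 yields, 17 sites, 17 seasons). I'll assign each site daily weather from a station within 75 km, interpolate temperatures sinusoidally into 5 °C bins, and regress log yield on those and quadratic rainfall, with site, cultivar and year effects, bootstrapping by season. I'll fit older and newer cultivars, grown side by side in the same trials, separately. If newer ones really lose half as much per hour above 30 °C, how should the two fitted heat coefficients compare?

I start from where temperature-bin regression earned its reputation: large crop panels with dense weather coverage and plenty of hot days. It relies on assigned temperatures tracking field temperatures, on the growing window matching the crop, and on enough heat variation surviving the fixed effects.

The first of these gives me pause. A station 75 km away can differ in elevation or coastal influence, and a sine curve only approximates the hours above 30 °C. Site effects remove constant offsets in exposure, but the remaining noise could shrink the heat coefficient appreciably, while systematic undercounting of hot hours could inflate it. To change the comparison, though, the error must affect the two groups differently. They grow side by side and receive the same assigned weather, so I expect nearly the same multiplier on both. If each were shrunk by 30%, for example, their ratio would still be one half.

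I also wonder whether the groups meet heat at different stages. If newer cultivars flower earlier, a common window could count hours that they partly escape. But turning a twofold difference into equality would take a large, systematic mismatch, and adapted cultivars sown together usually overlap through most of their development. I would regard that as a question about whether the advantage is escape or tolerance.

Finally, the weather information comes from at most 289 site-seasons, however many yields there are, and year effects absorb some of it. That can make the ratio imprecise without giving me a reason to expect equal coefficients.

I therefore expect both coefficients to be negative, with the newer cultivars' about half the magnitude of the older ones', taking loss as a percentage of yield. I would trust that ratio more than either absolute value. I would keep both fits to the shared trials and use the same resampled seasons for both in each bootstrap draw, so the interval for their difference benefits from the pairing.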